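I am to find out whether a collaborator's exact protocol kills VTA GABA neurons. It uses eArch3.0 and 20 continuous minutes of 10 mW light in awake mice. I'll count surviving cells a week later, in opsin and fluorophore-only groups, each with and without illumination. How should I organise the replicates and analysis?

Most people would worry about confusing heat damage with opsin damage, but the illuminated fluorophore group separates those.

What catches my eye is the long exposure, since early effects needn't persist. Cells kept in chromate for weeks can, inexplicably, contain less chromium than on their first day. In these neurons, Arch inhibition can ebb within a minute where eNpHR3.0 can last half an hour, though labs differ and anyone needing sustained suppression should check.

But fading misleads only if my conclusion assumes that the cells stayed quiet. Mine concerns survival after this particular protocol. Any recovery of firing is part of the treatment being assessed, and changing opsins would answer a different question.

I'll keep Arch and the specified light. I'll count matched sections blind, treat each mouse as one replicate, and test the effects of opsin, illumination and their interaction.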